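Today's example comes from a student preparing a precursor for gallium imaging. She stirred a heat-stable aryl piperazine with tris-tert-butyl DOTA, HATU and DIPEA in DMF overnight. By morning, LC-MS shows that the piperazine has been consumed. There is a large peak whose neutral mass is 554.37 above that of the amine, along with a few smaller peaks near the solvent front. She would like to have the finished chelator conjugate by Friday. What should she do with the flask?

She should work it up in the ordinary way. You may recall that some DOTA couplings need warming before purification, so let us see why this one does not.

That need arises with the p-nitrophenyl ester of unprotected DOTA. There, the conjugate can carry one to three extra p-nitrophenyl groups, presumably on its free acids. They appear as late peaks in mass steps of 121.02, and about 3 hours at 70 °C turns them into product that would otherwise be discarded.

Now look at her reagents. Three of the chelator's acids are masked as tert-butyl esters, and the fourth was activated with HATU. Nothing in the flask supplies a nitrophenyl group. The gain of 554.37 is just what the protected conjugate should show. Heating would recover nothing, so she can go straight ahead.

First, she removes most of the DMF, takes the residue up in dichloromethane and washes it with aqueous bicarbonate and then brine. She checks that the product has stayed in the organic layer, dries that layer and evaporates it. The early peaks are probably polar coupling by-products, which washing and chromatography will remove.

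Second, she cleaves the protecting groups with TFA at room temperature, using a scavenger if her ligand needs one. This can take several hours or overnight, so she follows it by LC-MS. Each tert-butyl group lost lowers the mass by 56.06, and she waits until all three are off. The final neutral mass should be that of the amine plus 386.18.

Third, she evaporates the acid and purifies the residue by C18 HPLC, using water and acetonitrile with 0.1% TFA. She keeps her solvents and vessels free of metal contamination, because the chelator must be empty for labeling.

Last, she combines the fractions that are at least 95% pure and contain no metal complexes, and freeze-dries them.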